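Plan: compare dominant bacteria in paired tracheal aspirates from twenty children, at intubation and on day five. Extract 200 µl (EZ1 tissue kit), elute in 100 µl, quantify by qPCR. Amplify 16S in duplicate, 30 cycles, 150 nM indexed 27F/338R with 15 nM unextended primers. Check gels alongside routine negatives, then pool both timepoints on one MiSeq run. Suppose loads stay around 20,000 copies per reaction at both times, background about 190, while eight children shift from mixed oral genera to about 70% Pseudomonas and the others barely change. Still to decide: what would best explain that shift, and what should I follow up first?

Let's start with what the method expects. A tissue kit was built for animal cells that open with detergent and proteinase K, whereas our aspirates contain mucus and tough Gram-positive walls. Without mechanical or enzymatic pretreatment, we may under-recover streptococci and staphylococci and flatter Pseudomonas. That could distort the 70%, but both timepoints get the same extraction, so it would hardly create a takeover in only eight children.

Routine 16S profiling also grew up on bacteria-rich material, where reagent DNA is negligible, and Pseudomonas is a familiar contaminant. Do we have enough template? Background is 190 against 20,000 copies, or about 1%, while Pseudomonas accounts for roughly 14,000. We would need over seventy times the measured background, selectively in those day-five samples. Nor has the load fallen to let contaminants dominate.

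Finally, we assume the sample represents the airway. By day five we are suctioning through a tube that may carry biofilm. That could contribute substantially, so we can't separate tube from tracheal colonisation, or diagnose pneumonia, from these reads.

The best explanation is real Pseudomonas expansion in the intubated airway, replacing oral flora, plausibly favoured by antibiotics and tube biofilm. With steady totals, Pseudomonas has risen in absolute terms while the others have fallen. We should first confirm it in those eight pairs with clinical cultures or P. aeruginosa-specific qPCR, since this short amplicon won't reliably give species. Then we compare antibiotic exposure and signs of infection with the other twelve, and type the isolates if cases cluster by bed or date.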